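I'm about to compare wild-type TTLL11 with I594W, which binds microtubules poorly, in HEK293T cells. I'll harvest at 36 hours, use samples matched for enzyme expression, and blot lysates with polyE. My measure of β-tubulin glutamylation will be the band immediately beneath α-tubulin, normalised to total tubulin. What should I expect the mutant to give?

The usual worry is that a mutant is simply less abundant, but your matched expression covers that.

I'm more interested in "immediately beneath". You are recognising a product by apparent size, and when two products look alike in that respect, people tend to see the one they came for. Plant geneticists may overcount gene replacements this way, because donor DNA lodged elsewhere can yield the very PCR band that a true replacement gives.

Your misleading band comes from an unidentified protein that TTLL11 glutamylates in these cells. It lies between α- and β-tubulin, and I594W goes on modifying it. If your box lands there, expect something near wild type, even though modification of tubulin is markedly impaired. You would call a damaging mutation harmless.

To see the real loss, let a β-tubulin antibody decide where the box goes. Separate the subunits on a 10% gel at pH 9, using 74:1 acrylamide:bis and a suitable SDS such as Sigma L5750, and locate both on your polyE membrane. Keep the middle band out of the measurement. I594W should then show weak β signal beneath a persistent middle band. If it still matches wild type, recheck which band you have boxed.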